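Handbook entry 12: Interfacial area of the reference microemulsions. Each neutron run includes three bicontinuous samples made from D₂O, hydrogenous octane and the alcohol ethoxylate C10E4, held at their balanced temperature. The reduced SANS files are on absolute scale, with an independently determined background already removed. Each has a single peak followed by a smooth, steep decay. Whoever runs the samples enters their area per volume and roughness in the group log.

Bulky hydrogenous sugar headgroups can add high-q scattering that inflates fitted area and lowers roughness. C10E4 is an ethoxylate, so ordinary Porod analysis applies.

1. Fit the tail to I = Kq⁻⁴exp(−q²t²), because one blurred step describes this interface adequately.
2. Confirm that q⁴exp(q²t²)I is flat beyond the peak, which shows that the fitting range is suitable.
3. Calculate S/V = πφ(1−φ)K/Q, with φ the oil fraction of oil plus water and Q = ∫q²I dq, since this cancels calibration errors.
4. Log S/V and the roughness t as they stand.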